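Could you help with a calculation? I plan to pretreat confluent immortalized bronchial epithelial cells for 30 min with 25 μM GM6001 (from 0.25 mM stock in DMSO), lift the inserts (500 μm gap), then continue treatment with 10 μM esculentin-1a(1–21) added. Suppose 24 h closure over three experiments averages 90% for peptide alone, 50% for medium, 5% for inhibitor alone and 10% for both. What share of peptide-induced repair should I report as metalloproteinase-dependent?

The tempting calculation is that peptide adds 40 points without inhibitor and 5 with it, giving (40 − 5)/40, or 87.5%. But first I want to follow what the cells experience. Getting 25 μM from a 0.25 mM stock is a tenfold dilution, so they receive 10% DMSO, about 1.4 M.

Within seconds they lose water, then swell back as DMSO enters. Over the 30 minute pretreatment, their membranes and actin are disturbed, and their attachments may loosen. When the insert lifts, the edge cells should spread and crawl, but they face another 24 hours at a solvent concentration normally used for freezing them. I expect them to stall and round up, with many dying or detaching. Meanwhile, the medium and peptide-only cells, as described, meet no DMSO at all.

Could GM6001 itself kill them? It would need to disable most of the monolayer to explain these numbers, and 25 μM is an ordinary working concentration that is generally tolerated for a day, so I doubt it. The solvent, however, is 20 to 100 times the usual 0.1 to 0.5%. That alone could reduce closure to 5 to 10%, whether or not the peptide needs metalloproteinases.

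I would therefore report no share from this design, because the inhibitor wells would most likely measure DMSO injury. Check whether the stock really is 0.25 mM. If so, prepare a 25 mM stock, dilute it 1:1,000, and repeat with 0.1% DMSO in all four groups, including during pretreatment, confirming attachment and viability at 24 hours. If healthy cells then gave these same numbers, you could report that about 88% of the peptide-induced closure was GM6001-sensitive, noting that basal closure was also inhibited by 90%, so the dependence would not be specific to the peptide.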